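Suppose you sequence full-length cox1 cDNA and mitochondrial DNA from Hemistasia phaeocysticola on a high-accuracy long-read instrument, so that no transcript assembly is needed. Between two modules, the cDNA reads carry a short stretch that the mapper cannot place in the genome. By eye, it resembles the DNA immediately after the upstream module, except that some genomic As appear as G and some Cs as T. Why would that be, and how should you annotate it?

**1. Why does the mapper fail on such accurate reads?**

Some diplonemid mitochondrial transcripts carry dense A-to-I and C-to-U editing, often near junctions. In cDNA these changes read as G and T, whatever the instrument, and an ordinary mapper penalises each as a mismatch.

**2. What does the resemblance mean?**

Apparent mini-modules in this gene do fit neighbouring flanks once those changes are permitted. They are probably the edited ends of ordinary modules, although a very short one could be encoded elsewhere and fit by coincidence.

**3. How do you decide on the annotation?**

Continue both neighbours' alignments into their genomic flanks, in transcript orientation. Accept genomic A against cDNA G, genomic C against cDNA T, and up to about 50 extra Ts from uridines appended to the upstream module. Score many shuffled flanks identically. If a real flank clearly wins, extend that module, and exclude genomic variants with the DNA reads before listing editing sites. Otherwise, leave the stretch unassigned and search all contigs and raw DNA reads under the same rules.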